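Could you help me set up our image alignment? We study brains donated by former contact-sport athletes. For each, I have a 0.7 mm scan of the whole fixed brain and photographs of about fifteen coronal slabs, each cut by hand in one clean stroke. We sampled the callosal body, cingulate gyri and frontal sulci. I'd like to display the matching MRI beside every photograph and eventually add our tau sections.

Plan on two registrations per photograph. However clean your stroke, the hemispheres may have parted at the fissure and shifted lengthwise since the scan. Left and right then belong at different MRI depths, and a single curved fit will compromise around your callosal and cingulate samples.

1. Segment the scan into two 3D hemisphere masks. Convert your photographs to grayscale at 0.7 mm.
2. Compute MIND (modality independent neighborhood descriptors), which records how each pixel resembles its eight neighbors. Your cost is the sum of Euclidean distances between descriptors in the photograph and resampled scan. Use a gradient-free optimizer with bounds.
3. Starting with the left mask, try rigid poses spanning about 20 mm in depth and 30° about each axis. Polish the strongest candidates at progressively finer resolution, then fit a 3D affine transformation.
4. Spread about 32 control points evenly and fit their in-plane shifts, using Gaussian radial basis interpolation.
5. Now release depth and optimize all three directions together. Don't skip this, because the previous step may have bent anatomy from the wrong level into a false match. Shifts of 6 to 7 mm are possible, so give it considerably more room than 3 mm.
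6. Repeat steps 3 to 5 with the right mask.
7. Form T(x) = w(x)T_left(x) + (1 − w(x))T_right(x). I suggest ramping w smoothly from one to zero across the midline, adjusting the width until the callosum lines up and nothing folds.

View the photograph's gray-white outline on the MRI at every stage, and examine both halves and their junction at the end. A different gyral pattern suggests wrong depth. Expect the Jacobian of a good fit to show local size changes of around 10%.

Your tau sections will come from slightly under each face, so give them a final linear alignment to MRI within about 2 mm of depth. Flexible warps tend to overreach in featureless tissue.

The shearing is an inference, the ramp is untested, and blending's benefit has been assessed by eye. Mark some independent landmarks to measure your own error.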